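A fungus-farming ant can carry gut bacteria so like those found on ant cuticles that routine sequence clustering lumps them together. A whole-ant extract therefore can't establish that anything lives on the surface. What I take from this reading is that a sample spanning two adjacent sites can't assign its signal to either.

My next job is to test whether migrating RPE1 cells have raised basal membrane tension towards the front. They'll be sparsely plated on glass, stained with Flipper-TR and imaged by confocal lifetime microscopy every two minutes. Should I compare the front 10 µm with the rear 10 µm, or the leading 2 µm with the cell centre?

The leading strip would be my whole ant, with basal membrane as the cuticle and free upper membrane, caught in the same section, as the gut. On glass, unadhered membrane reads roughly 0.25 ns higher, the probable source of a 1–2 µm rim found even at retracting or arrested edges. The real gradient amounts to only about 0.2 ns over 10 µm or more, so the second option could badly inflate it, or invent it.

An ant can be dissected, whereas I'll have to cancel the extra signal against an edge that shares it. I'll define front and rear by edge motion, draw matched regions 10 µm deep, and subtract the rear mean from the front mean.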